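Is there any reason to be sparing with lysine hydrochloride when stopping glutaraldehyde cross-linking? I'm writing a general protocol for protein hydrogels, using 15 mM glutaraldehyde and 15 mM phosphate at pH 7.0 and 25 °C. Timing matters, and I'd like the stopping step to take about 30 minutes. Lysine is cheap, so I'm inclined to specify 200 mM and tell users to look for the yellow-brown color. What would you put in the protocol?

Yes, there is a reason, and I would specify 50 mM from a stock brought to pH 7.0. You can't add this reagent without adding salt, which puts a brake on color formation. In a protein-free version of your solution, the color comes soonest near 50 mM, whereas 200 mM takes longer than even 20 mM. Strong color eventually appears at high doses anyway, so it doesn't demonstrate a rapid stop.

Tell users that 30 minutes at 25 °C gives an incomplete quench, with approximately a quarter of the glutaraldehyde remaining as estimated from solution color. Those minutes belong in the stated cross-linking time.

You may ask whether this is certain to work better in a gel. The faster color in solution is dependable. The ranking inside gels isn't established, and 200 mM might trap aldehyde just as quickly while delaying only the color. Washing afterward is worth trying. If residual aldehyde is critical, compare both doses at the same pH after 30 minutes, using a free-glutaraldehyde assay that tolerates lysine and doesn't use this color. A higher residue at 200 mM counts against the excess. For the standard protocol, go with 50 mM.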